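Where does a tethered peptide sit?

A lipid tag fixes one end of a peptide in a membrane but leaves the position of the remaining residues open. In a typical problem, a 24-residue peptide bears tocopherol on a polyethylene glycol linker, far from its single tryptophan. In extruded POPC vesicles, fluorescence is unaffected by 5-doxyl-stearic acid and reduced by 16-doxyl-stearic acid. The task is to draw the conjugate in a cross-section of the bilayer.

Although these observations suggest deep insertion, they define no depth. Buried tryptophans generally feel both quenchers, and the flexible 16-doxyl chain is thought to snorkel within reach of surface residues. That mechanism is inferred from limited evidence, and an inactive probe should always be checked for incorporation. Three questions settle the drawing.

First, and most importantly, can a water-soluble quencher reach the residue? Add acrylamide stepwise, exciting at 290 nm, and obtain Ksv from I₀/I = 1 + Ksv[Q], where I₀/I is the fold decrease in fluorescence at concentration [Q]. Vesicles should reduce Ksv drastically if the residue is buried. Losing a third proves little, so compare an untagged control.

Second, do vesicles change the spectrum? Burial usually raises intensity and shortens the peak wavelength, whereas an unchanged or red-shifted peak favors exposure.

Third, is the peptide actually attached? Free peptide is also accessible, so titrate it against vesicles containing the membrane dye di-8-ANEPPS and follow the excitation shift.

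For an attached, accessible peptide, draw tocopherol among the acyl chains and tryptophan at the headgroups.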